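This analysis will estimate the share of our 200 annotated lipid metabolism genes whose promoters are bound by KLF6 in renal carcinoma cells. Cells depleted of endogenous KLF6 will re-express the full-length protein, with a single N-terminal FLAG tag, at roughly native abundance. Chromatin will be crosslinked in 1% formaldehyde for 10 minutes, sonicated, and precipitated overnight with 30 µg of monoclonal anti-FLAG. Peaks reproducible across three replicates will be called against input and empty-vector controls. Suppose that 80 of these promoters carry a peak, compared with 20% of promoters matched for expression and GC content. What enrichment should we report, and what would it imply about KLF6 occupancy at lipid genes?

We will report a twofold enrichment: 40% of lipid metabolism promoters (80 of 200) carry a KLF6 peak, compared with 20% of matched promoters. That is about 40 more bound promoters than expected. The 95% confidence interval for the bound share is roughly 33 to 47%, and with a large matched set the difference is far beyond chance.

We will read this as preferential KLF6 occupancy at lipid gene promoters. Active, GC-rich promoters tend to yield ChIP peaks, and KLF6 itself favors GC-rich motifs, but the matched comparison already accounts for both features. Near-native expression makes binding driven by excess protein unlikely, while the input and empty-vector controls account for chromatin bias and nonspecific anti-FLAG recovery.

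The conclusion is that KLF6 occupies a substantial minority of these promoters, at twice the rate of comparable ones. Which of the 80 genes depend on that binding is a separate question, which we can address by comparing their expression in depleted and re-expressing cells.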